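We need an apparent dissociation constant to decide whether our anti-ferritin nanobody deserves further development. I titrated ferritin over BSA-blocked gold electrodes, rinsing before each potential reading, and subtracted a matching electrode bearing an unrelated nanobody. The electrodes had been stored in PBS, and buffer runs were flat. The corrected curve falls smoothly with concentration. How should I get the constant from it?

An immediate fit could credit your nanobody with the control's response. Protein contact can raise a BSA-blocked control's potential without leaving protein behind, deepening your subtracted curve while buffer runs stay flat. Plot the channels separately. If the control exceeds blank variation, repeat the titration after holding all electrodes in 10 nM lysozyme in 1× PBS overnight at 4 °C. This remedy is not widely validated, and lysozyme may associate with acidic ferritin. Fit a binding curve only once the control stays level throughout the titration and the sensor retains its response.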